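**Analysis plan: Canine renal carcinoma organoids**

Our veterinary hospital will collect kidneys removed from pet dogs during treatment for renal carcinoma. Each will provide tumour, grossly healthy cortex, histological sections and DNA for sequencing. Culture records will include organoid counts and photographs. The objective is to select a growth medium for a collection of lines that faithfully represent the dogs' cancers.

**Hypothesis.** Our candidate medium retains EGF and lacks A83-01 and R-spondin1. Adult human renal carcinomas generally require the first, whereas the latter two favour normal epithelium that can overrun them. Transfer to dogs cannot be assumed, so we will retest every factor.

**Design.** Tumour and cortex will be seeded separately, at matched cell numbers, in fully supplemented medium and in variants each missing one component. Sequencing will not determine the variants, because even human tumours with VHL loss and autocrine EGFR ligands usually need external EGF.

**Primary measure.** Each two-week count will be divided by that specimen's fully supplemented count. Tumour and cortex ratios will be paired by dog, since tumour ratios alone establish only dispensability.

**Decision rule.** We will discard components whose absence leaves tumour ratios around one and morphology intact, giving priority to those whose absence depresses cortex ratios.

**Validation.** The resulting medium will be tested through several passages to expose redundancy. Histology, copy number and mutations will be compared with the source tumour, and declining mutant allele fractions will flag possible normal overgrowth.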